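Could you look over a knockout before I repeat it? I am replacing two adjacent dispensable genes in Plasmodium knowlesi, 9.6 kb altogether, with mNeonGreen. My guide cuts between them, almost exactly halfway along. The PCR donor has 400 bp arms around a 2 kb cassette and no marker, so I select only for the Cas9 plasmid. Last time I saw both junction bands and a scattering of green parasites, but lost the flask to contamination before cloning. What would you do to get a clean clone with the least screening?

Rebuild the donor with arms of at least 800 bp and keep your guide. Each arm is nearly 5 kb from the break, where 400 bp tends to give a small, erratic edited fraction. Doubling the length should lift it to something like half. A second guide would mean more construction, when distance alone is only a moderate handicap in this parasite.

Use nested primers to add first one arm and then the other. Your donor will be about 3.6 kb, comfortably within reach of PCR assembly.

Transfect and select as before, allowing up to three weeks to reach 1% parasitaemia. Then count the proportion that are green and call it p. Please do make that count, as there is little evidence across loci, and junction bands can appear even when edits are very rare.

Clone promptly. Screening ln(0.05)/ln(1 − p) clones gives a 95% chance of a positive, which means five if half are green. Take eight to twelve for spares, and keep those with both junctions and neither gene.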